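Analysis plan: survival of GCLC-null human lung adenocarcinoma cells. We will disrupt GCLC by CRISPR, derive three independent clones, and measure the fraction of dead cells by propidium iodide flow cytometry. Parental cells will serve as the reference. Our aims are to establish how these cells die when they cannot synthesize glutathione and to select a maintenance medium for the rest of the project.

We will not assign ferroptosis from genotype, even though GPX4 needs glutathione. In cultured human pancreatic cancer lines, unsupplemented GCLC knockouts die by a partly caspase-dependent route that vitamin E does not prevent. Results differ between labs, and we will treat the route in lung cells as open.

Clones will be derived in 3 mM freshly dissolved reduced glutathione plus 100 µM β-mercaptoethanol, which largely prevents death in the pancreatic lines and is the first thing to try here. We will then wash the cells and compare no supplement, both supplements, and 10 µM vitamin E alone, reading propidium iodide at 72–96 hours. An xCT knockout, with and without vitamin E, will show whether that reagent works. Each clone will be analyzed separately.

Rescue by vitamin E will prompt BODIPY C11 confirmation of lipid peroxidation and the addition of ferroptosis protection. Failure of both treatments will prompt a medium screen by colony formation. If the pancreatic pattern holds and only the supplement pair rescues, we will adopt it as our maintenance medium.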